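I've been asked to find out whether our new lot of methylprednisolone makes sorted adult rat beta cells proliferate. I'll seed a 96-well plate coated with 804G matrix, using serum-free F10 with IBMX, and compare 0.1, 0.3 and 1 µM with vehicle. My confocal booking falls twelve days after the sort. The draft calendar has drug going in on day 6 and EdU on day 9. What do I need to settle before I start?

The dosing date has to move. That calendar counts backward from the microscope, and it lands on a day when these cells no longer proliferate in response to this steroid. They would still be alive, so nothing would warn me, and I could end up rejecting a perfectly good lot. Leaving the drug on longer wouldn't save it, since even nine days of exposure fails after a day 6 start.

Could I use day 3? That raises DNA synthesis, but I want cell numbers too, and the gain in numbers is established only for treatment from the outset. Overnight attachment is fine.

Do I need an earlier booking, then? No. With the steroid continuously present, DNA synthesis stays up through day 15.

So I'll take a live count on day 1 and start all three doses and vehicle that morning. Fresh medium and drug go in on days 4, 7 and 10. I'll keep 10 µM EdU present from day 9 to day 12, then recount, looking for about 1.5-fold expansion. I'm keeping the booking and dosing five days sooner.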